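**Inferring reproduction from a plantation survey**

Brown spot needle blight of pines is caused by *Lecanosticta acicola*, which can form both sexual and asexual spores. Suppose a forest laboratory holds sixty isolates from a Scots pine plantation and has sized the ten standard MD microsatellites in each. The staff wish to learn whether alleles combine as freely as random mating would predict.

Count loci before counting clones. The reference genome places MD11 within MD1, while MD6 and MD10 share 66 nucleotides, leaving at most eight independent loci. Since sex rarely separates overlapping markers, analyzing all ten biases the association index r̄d toward apparent clonality. Two fully redundant pairs would add about 0.04, a figure calculated rather than measured.

Retain the better-scoring marker from each pair, plus the remaining six. Identify genotypes from these eight, clone-correct, and test r̄d with 999 permutations. Exchanging the retained markers for their partners should leave the verdict unchanged.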